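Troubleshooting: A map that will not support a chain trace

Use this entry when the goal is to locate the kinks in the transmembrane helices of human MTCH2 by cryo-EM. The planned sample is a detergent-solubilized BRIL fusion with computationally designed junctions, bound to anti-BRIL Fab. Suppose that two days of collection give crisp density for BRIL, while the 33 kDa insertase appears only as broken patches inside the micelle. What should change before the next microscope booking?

Most people would adjust the junctions by a residue or two and collect again. In human MTCH2, however, even a carefully designed fusion gives clear BRIL density with target density too poor to model. A nanobody-binding loop grafted from the related protein UCP1, with the nanobody enlarged by further binders, gives maps of roughly 3–4 Å that support building. Added mass helps alignment most when it is rigidly attached, and the likely explanation is that BRIL moves relative to MTCH2 while the nanobody holds more firmly.

Processing may account for part of the difference, so run a local refinement of your existing particles with a mask around MTCH2 before abandoning them. Unless that makes the chain traceable, proceed as follows.

1. In MTCH2 without BRIL, replace residues 203–222 with UCP1 residues 198–218. Include L199V, A200Y and T226A, which belong to the working recipe although their necessity is unknown. This chimera expresses stably, inserts substrates and purifies monodisperse.
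2. Adapt nanobody pMb65 to bind NabFab, a universal anti-nanobody Fab. Remove its first three residues and introduce V5R, A17P, P27A, K89E, Q123K and Q126P.
3. Purify the adapted nanobody, NabFab and an anti-Fab nanobody.
4. Solubilize the chimera in 2% undecyl maltoside and purify it in 0.07%.
5. Mix chimera, adapted pMb65, NabFab and anti-Fab nanobody at a molar ratio of 1:1.5:2:2.5, and leave overnight at 4°C.
6. Isolate the complex by size exclusion and freeze grids at 3.4–5.9 mg/ml.
7. Finish processing with global CTF refinement, reference-based motion correction, nonuniform refinement and target-masked local refinement.

The graft costs you one native loop, so describe that segment as UCP1-derived when you report the helix geometry. Put further junction designs aside and reserve the next booking for the four-component complex.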